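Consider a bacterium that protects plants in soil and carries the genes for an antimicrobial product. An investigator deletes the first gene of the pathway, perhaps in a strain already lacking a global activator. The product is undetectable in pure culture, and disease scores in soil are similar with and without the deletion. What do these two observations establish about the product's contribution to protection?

Let S be internal synthesis of an intermediate, U its uptake, and f the fraction converted downstream. Production is P = f(S + U).

Early deletion sets S to zero, leaving P = fU. This vanishes in unsupplemented culture but may suffice in soil. Losing an activator need not make f zero, so unchanged protection is inconclusive.

Force f to zero by deleting a downstream gene in the same parent, and compare all three strains in soil. Then raise U by feeding cultures the intermediate. If only the downstream mutant loses protection and cannot produce when fed, external precursor probably sustains protection.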